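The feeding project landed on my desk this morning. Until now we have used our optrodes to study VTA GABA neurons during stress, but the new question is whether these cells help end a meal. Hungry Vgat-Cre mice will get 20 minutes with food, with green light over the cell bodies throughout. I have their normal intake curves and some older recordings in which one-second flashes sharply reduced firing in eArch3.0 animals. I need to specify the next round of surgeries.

Those flashes tell me only that the cells respond. Satiety develops late, and Arch inhibition here can weaken inside the first minute, so I could wrongly dismiss a role in ending meals. I will specify eNpHR3.0 with about 10 mW of continuous light, which can remain effective for half an hour. The evidence is thin and differs between labs, so my pilot must cover all 20 minutes. I will express firing as a percentage of firing during unlit feeding, in seconds-long bins initially and minute bins afterward. Late suppression should be about as deep as early suppression.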